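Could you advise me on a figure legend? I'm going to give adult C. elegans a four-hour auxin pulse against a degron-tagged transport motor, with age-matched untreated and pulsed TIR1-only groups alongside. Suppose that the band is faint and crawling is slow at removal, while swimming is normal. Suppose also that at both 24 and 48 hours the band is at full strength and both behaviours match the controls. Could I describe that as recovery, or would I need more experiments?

Washout can be read as recovery when the protein returns and nothing worsens. The case to worry about is a slowly returning motor, such as kinesin-1, where swimming can fail after auxin removal even as crawling improves. In the result you describe, the motor is fully back within a day, and swimming holds up at both later checks. That leaves no lingering depletion or late defect to explain. Plot the blot and both behaviours beside their controls, skip the extra experiments, and write that the crawling defect reverses after auxin is withdrawn.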